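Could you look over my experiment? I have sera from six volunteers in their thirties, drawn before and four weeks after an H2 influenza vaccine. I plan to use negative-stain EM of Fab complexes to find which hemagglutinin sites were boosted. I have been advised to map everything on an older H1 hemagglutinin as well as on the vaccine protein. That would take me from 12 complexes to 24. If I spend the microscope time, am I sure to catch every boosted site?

No. Adding H1 can recover a missed site, but it will not do so in every donor or guarantee a complete map. You should still do it. In people given an H2 vaccine, serum Fabs can turn up at a new site on H1 while that site stays empty on H2. This rests on just one epitope in one person, who was H2-naive, as your volunteers should be at their age.

The recalled antibodies may bind H2 weakly enough that their monovalent Fabs fall off during purification. Alternatively, they may be so near the detection limit that sampling or competition decides whether you see them. A second antigen helps in either case.

Here is the plan.

1. Digest purified IgG from each bleed with papain.
2. Set up four tubes per volunteer, pairing each bleed with each hemagglutinin separately. Start with 500 μg of the Fab/Fc digest and 10 μg of antigen, and incubate for 16–20 hours at room temperature.
3. Isolate the complexes by size exclusion. Load grids at about 20 μg/mL and stain with 2% uranyl formate.
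4. Pick 100,000–400,000 particles for each complex, then run 2D and 3D classification.
5. Compare before with after on H2, and then make the same comparison on H1. Whatever you detect on H2 remains valid.
6. If a site emerges only on H1, measure both bleeds in a quantitative competition assay on H1. Call it boosted if competition rises. Otherwise, describe it only as newly visible.

Do not abandon H1 because the first volunteer shows nothing extra, since you need a few more donors to judge its value. Book time for all 24 complexes, and write up the empty H2 sites as "undetected" rather than "unboosted."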